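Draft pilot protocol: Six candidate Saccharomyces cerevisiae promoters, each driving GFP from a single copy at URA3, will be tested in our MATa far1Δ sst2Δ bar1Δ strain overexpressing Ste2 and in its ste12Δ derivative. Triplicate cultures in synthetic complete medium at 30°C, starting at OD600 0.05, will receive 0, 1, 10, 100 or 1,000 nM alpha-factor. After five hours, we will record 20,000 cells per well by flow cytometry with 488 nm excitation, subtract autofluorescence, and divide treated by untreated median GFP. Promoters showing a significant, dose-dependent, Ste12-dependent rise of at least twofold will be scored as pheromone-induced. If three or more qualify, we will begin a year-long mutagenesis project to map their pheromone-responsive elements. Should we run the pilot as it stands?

Alpha-factor should persist reasonably well without Bar1, and loss of Sst2 makes the cells very sensitive. The response may saturate at the lowest doses, but the untreated wells would still reveal induction. Starting at OD600 0.05, five hours of growth should not exhaust the medium, and it allows ample time for GFP maturation.

Once made, however, ordinary GFP is stable and leaves a cell mainly by being shared with daughters. Fluorescence per cell therefore rises if division slows or cells enlarge, even without specific promoter activation. Deleting FAR1 removes the main route to G1 arrest, which helps considerably, but leaves the mating transcriptional program intact. Strong, sustained signaling in this sensitized strain could still alter shape, slow division or make cells stick together. The cytometer would record a larger cell or a clump as one brighter event.

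The analysis would not remove that effect. Autofluorescence subtraction leaves accumulated GFP untouched, and the untreated denominator comes from normally dividing cells. Such an increase could be reproducible and dose-dependent. It could also disappear in the ste12Δ derivative, because Ste12 supports expression of pathway components and much of the wider response. A promoter with no pheromone-responsive element could thus meet every qualitative criterion. Whether the effect would reach twofold is unknown, but it could also lift weak responses over that threshold. Since it would act on all six reporters, requiring three positives gives little protection against a wasted year.

The pilot should be run with an amendment. Include a constitutive promoter, such as that of ACT1, driving the same GFP at URA3 in both strains at every dose, and require each candidate to rise at least twofold after division by that control's fold change. Use the scatter data to confirm that the rise persists among single cells of comparable size. Confidence is high that the current design cannot separate induction from accumulation, although false positives remain a risk rather than a forecast.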